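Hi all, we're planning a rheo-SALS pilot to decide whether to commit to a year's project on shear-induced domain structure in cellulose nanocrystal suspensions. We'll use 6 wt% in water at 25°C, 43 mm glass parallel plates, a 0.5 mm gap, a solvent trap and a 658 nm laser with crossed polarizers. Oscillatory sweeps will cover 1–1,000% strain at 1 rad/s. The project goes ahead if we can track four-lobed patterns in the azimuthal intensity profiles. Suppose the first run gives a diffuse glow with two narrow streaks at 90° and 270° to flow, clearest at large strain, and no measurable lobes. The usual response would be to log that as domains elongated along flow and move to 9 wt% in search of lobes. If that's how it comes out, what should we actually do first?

Objects elongated along flow do scatter perpendicular to it, so the usual reading is physically reasonable. Lobes might be absent because 6 wt% has too little ordered phase, which would favour 9 wt%, or because multiple scattering washes them out, which 9 wt% could worsen. Both explanations, though, presume that the pattern comes from the suspension, and nothing in the run establishes that.

Your beam also crosses two glass plates, where circular wiping marks or scratches would run locally along flow and throw narrow streaks at exactly 90° and 270°. Reflections or camera smear could look similar. Growth with strain seems to rule these out, since glass does not align under shear. But nanocrystals do, and their changing birefringence can let more light through the analyzer, brightening a fixed optical feature just as strain rises. That could happen again at 9 wt%, so seeing the same streaks there would confirm nothing.

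Edge instability or drying seems less likely. At 1,000% and 1 rad/s the peak shear rate is only 10 per second, and you have a solvent trap. The optical explanation is the one left to separate from real domains, and a blank takes perhaps an hour. Water between fully crossed polarizers could look clean simply because it is dark, so the comparison needs similar transmitted light.

Before changing concentration, run water through the same sweep with the same plates, gap and camera settings, both fully crossed and with the analyzer opened enough to match the sample's central brightness. If the streaks appear, fix the optics and repeat 6 wt%, since the background may have hidden weak lobes. If they do not, log them as consistent with flow-aligned structure and move to 9 wt%. An artifact is only a risk at this point, but I am confident the blank should come first.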